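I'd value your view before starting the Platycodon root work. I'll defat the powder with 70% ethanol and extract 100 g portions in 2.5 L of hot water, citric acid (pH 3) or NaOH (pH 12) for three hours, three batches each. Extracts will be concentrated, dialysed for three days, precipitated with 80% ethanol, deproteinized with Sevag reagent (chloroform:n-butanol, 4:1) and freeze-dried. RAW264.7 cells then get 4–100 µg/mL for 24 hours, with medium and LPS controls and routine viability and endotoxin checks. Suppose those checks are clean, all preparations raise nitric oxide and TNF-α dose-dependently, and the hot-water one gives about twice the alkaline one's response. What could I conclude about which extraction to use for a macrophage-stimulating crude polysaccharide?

My first question is whether something other than polysaccharide could produce the ranking. Endotoxin is the obvious candidate, since it induces both readouts and alkali inactivates it, which could make hot water look better. But it would have to be present at stimulating levels in the dosed material, and clean checks argue against that. Platycodon saponins or residual solvent could depress a response, but ethanol treatment, long dialysis and freeze-drying should remove most of them, and viability is normal. Dialysis also removes the acid and alkali, so what remains at 100 µg/mL should not disturb buffered medium.

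Next I wonder whether the comparison is unfair to the alkaline extract. Three hours at pH 12 can strip ester groups, cleave pectic chains and bring out a different mix of polymers, while hot acid can shorten the root's fructans enough for some to be lost in dialysis. Those changes could well account for a twofold difference. However, they are real consequences of the extraction methods you are choosing between, so they limit a structural explanation without undermining the practical comparison. Neutralising before concentration would keep the exposure to the intended three hours.

I would conclude that all three methods give macrophage-stimulating crude polysaccharide, and that hot water is preferable to alkali, giving about twice the response at equal mass in this assay. That does not necessarily mean twice the potency, which depends on the dose-response curves. Provided the citric acid preparation does no better and the yield is acceptable, I would use hot water.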